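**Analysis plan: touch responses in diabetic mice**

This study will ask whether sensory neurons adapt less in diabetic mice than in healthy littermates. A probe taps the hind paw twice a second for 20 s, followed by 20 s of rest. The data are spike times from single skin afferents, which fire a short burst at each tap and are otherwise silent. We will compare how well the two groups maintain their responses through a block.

**Choice of measure.** We will use a conventional late-to-early ratio. Such ratios can mislead in block fMRI, where each stimulus leaves a slow undershoot that sums with later responses and lowers the plateau even without adaptation. In that setting, the post-block offset has to enter the comparison. Our measurements, however, are separate bursts of spikes counted against a silent background. No below-baseline signal carries over to be added to the next count. Fewer spikes for an identical tap is itself the adaptation we wish to measure, so no offset adjustment is planned.

**Calculation.** For each afferent, we will count spikes in the 100 ms after every tap and average across blocks. The adaptation index will be the mean count for the last five taps divided by the count for the first.

**Inference.** We will fit index ~ group with a random intercept for mouse, and report the difference with its 95% confidence interval. First-tap counts will be reported alongside it. A higher index in diabetic mice will be interpreted as reduced adaptation.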